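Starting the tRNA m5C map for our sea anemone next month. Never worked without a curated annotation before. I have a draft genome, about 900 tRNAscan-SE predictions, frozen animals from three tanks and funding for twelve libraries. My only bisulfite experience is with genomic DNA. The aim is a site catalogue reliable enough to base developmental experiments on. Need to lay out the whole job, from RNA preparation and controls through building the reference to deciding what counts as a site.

I'd spend six libraries on bisulfite-treated RNA from two animals per tank, three on untreated RNA to reveal variants, misread bases and expressed genes, two on repeat conversions, and one on unmodified transcripts of your own tRNAs. Run one sample first.

Use starved animals if possible, extract with TRIzol, treat with DNase and enrich RNA below 200 nucleotides. Start with about 200 to 500 ng, deacylate at pH 9 for 30 minutes at 37°C, and spike in an unmodified foreign tRNA transcript. Use an RNA kit such as Zymo EZ RNA Methylation, since DNA desulphonation conditions destroy RNA. Repair ends with T4 PNK, ligate UMI adapters and reverse transcribe with Induro. Aim for 10 to 20 million reads each.

For the reference, set aside likely pseudogenes unless expressed, remove introns, add CCA and histidine's extra 5′ G, and merge sequences identical after conversion, flagging positions where expressed members mix C and T. Include mitochondrial tRNAs, plus rRNA and any symbiont sequences as decoys. Align directionally with meRanTK or Bismark.

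Require conversion above 99%, 50 unique molecules and at least 10% methylation, significantly above background in all three tanks. Expect C38 and C48 to C50 as positive controls, and distrust C32, which may be m3C. At flagged positions, especially 20, 20a and 20b, a modified U (probably acp3U) can read as C, which replicates and spike-ins won't expose. The rate depends on the enzyme, so estimate it in your untreated libraries from families with only T there, and exclude these sites unless retention clearly exceeds that contribution.

Confirm key sites by amplicon sequencing with harsher denaturation, ideally also after methyltransferase knockdown. Include embryos then, because an adult catalogue can miss stage-specific sites.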